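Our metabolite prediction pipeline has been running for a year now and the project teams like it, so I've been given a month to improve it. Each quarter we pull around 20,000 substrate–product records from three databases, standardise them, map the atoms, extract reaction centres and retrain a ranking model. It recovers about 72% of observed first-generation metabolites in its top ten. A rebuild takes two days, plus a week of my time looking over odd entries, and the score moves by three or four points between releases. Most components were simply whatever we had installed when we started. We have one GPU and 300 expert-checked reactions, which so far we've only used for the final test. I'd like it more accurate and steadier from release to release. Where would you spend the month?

I'd spend most of it on atom mapping and standardisation. Errors there become wrong reaction centres and training labels, and you've never compared those components with alternatives.

First, take two or three days to find out what the fluctuation means. If the 72% comes from those 300 reactions, its standard error is about 2.6 points, so only ten or so reactions account for your swings. Retrain one frozen release with five seeds, then run old and new data through identical software. That separates training noise from data changes. Also sort the misses into products never generated and products ranked below tenth.

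Use the rest of the first two weeks to put the expert set to work. Take about 100 reactions for development, split by substrate scaffold, and keep 200 sealed. Add verified reaction centres if they lack them. Compare your mapper with plain maximum common substructure (MCS) alignment, LocalMapper and Reaction Decoder Tool, scoring the changed bonds by reaction class and allowing for symmetry. If yours is RXNMapper, MCS or LocalMapper may be an easy gain. On records that omit cosubstrates it tends to give more partly correct centres, probably because it maps existing atoms onto newly added ones. Count exact and partial matches separately, since accepting any overlap hides this. Also test with missing cosubstrates restored, since unbalanced conjugations often map badly, and include RXNMapper in that run. Adopt the winner, and use disagreement with the runner-up to prioritise manual review.

In week three, make salt, charge and tautomer handling consistent, deduplicate across databases, and remove multistep records posing as first-generation metabolites. Pin software versions, cache processed records and store every manual correction, so each quarter you review only new or changed entries. That should recover much of your review week.

Finish by retraining and averaging five seeds, which usually steadies rankings. Compare releases on a fixed, larger holdout of perhaps 2,000 cleaned records, grouped by scaffold, using a paired bootstrap over substrates. Run the sealed expert set once at the end, rescoring the old pipeline on the same 200.

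If your mapper already performs well, let the misses redirect you. Products never generated call for broader templates, while poorly ranked ones justify trying a gradient-boosted ranker or a graph network on the GPU. I'd only change the model on that evidence.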